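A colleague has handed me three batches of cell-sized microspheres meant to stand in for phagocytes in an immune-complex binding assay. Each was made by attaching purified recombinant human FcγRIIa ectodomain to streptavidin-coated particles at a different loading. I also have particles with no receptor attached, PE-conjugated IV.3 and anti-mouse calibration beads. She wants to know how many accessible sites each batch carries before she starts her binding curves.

I need to saturate the receptor to count it, so I should consider what else IV.3 could bind at that concentration. On basophils and other cells carrying FcγRIIb, it picks up that related receptor too, and each tube needs unlabeled aglycosylated 2B6 first. Here the only receptor attached was purified FcγRIIa. With no FcγRIIb on the particles, 2B6 would serve no purpose, and the standard procedure is right.

I will titrate IV.3 on the most heavily loaded batch and on the calibration beads, then use one concentration that saturates both. After staining for about 20 minutes and washing, I will acquire single particles at fixed settings. I will fit log capacity against log fluorescence, convert each batch's signal and subtract its converted unstained background. The answer goes to her as antibody-binding sites per particle, since bivalent binding can undercount receptors by up to twofold.

Labs do not all agree on how selective IV.3 is, so I will check my own reagent by confirming that the receptor-free particles remain at background when stained.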